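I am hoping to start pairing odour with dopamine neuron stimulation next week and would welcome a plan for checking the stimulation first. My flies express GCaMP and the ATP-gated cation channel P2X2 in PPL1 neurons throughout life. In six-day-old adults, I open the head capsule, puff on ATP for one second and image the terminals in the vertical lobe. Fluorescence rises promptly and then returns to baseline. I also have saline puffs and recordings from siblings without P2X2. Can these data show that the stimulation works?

They can, and terminal imaging is the right readout here. The worry with prolonged expression concerns channels that operate throughout those days, as voltage-gated NaChBac can. Terminal calcium may then recover while firing remains suppressed, so validation requires current steps and spike counts, with cell-body imaging as second choice. P2X2 in the fly brain stays essentially shut until you supply ATP. Your manipulation therefore begins with the puff, however long the protein has been present.

1. Align the frames, select the terminal field anatomically and remove background.
2. Express each trace as ΔF/F, using the five seconds before the puff as baseline.
3. Integrate over a fixed window and average the repeats for each animal.
4. Compare ATP with saline within flies to exclude a mechanical response, then compare that difference with the siblings lacking P2X2.
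5. Check that responses persist at the puff spacing you intend for training.

A repeatable rise that needs both ATP and P2X2 shows that you are activating these terminals. With that established, start your pairing experiments.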